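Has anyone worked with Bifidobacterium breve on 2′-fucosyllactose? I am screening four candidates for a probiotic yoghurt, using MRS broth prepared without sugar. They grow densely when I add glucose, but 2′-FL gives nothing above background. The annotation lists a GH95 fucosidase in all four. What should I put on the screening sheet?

Write "undetermined" for now. Broth can mask use despite good glucose growth: some clostridia look negative in Reinforced Clostridial Medium yet consume 2′-FL in yeast-Casitone. That may not carry over to bifidobacteria, so compare MRS with yeast-Casitone for 48 hours and check sugar disappearance by thin-layer chromatography against uninoculated broth.

Before trying more media, check for both a GH95 secretion signal and a fucosyllactose transporter with its binding protein. Either makes masking plausible. B. breve commonly keeps GH95 inside the cell, so without the transporter, expect no growth. If 2′-FL stays intact while a known user consumes it, write "use not detected".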